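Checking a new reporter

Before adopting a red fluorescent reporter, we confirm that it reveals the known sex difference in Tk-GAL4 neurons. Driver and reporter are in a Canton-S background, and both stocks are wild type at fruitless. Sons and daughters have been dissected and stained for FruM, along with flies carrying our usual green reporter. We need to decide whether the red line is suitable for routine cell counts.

The second fru allele matters when females are masculinized with fru^M, which specifies these neurons fully over fru^4-40 but incompletely over wild type. These flies carry no altered fru allele, including the hypomorphic fru^FLP, so the ordinary comparison is valid.

1. Code the stacks to prevent biased scoring.
2. Count labeled FruM-positive cells per hemibrain, noting dim ones because reporters vary in brightness.
3. Compare reporters within each sex. Adopt the red line if it likewise shows about five or six cells in males and none in females.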